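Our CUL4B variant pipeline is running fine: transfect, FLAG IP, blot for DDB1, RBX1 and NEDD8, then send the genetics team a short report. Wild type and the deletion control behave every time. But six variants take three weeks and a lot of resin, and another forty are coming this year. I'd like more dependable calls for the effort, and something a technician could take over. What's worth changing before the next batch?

I'd make a plate-based activity assay your first test and reserve IPs for variants that need explaining. Your pipeline measures assembly and neddylation, so a variant that passes both but cannot degrade substrate currently looks normal.

1. Build one reporter line. I'd use CUL4B knockout HEK293T cells expressing a HiBiT-tagged cereblon substrate, such as IKZF1, so you can trigger degradation with pomalidomide. Allow two to three months and freeze a large bank.
2. Check that the signal depends on CUL4B before committing. CUL4A overlaps with it, so you will probably need CUL4A siRNA too. Pilot this transiently, looking for clear rescue by wild type that 1 µM MLN4924 blocks.
3. Fix a 96-well protocol for the technician. Start with 1 µM pomalidomide against DMSO for two to six hours, and choose a time before degradation plateaus. Use the lowest plasmid dose that rescues, because overexpression hides partial defects. Cotransfecting the reporter is a good alternative if untransfected cells swamp the signal.
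4. Run triplicates on three days, with wild type, empty vector and your deletion on every plate. Add one FLAG lysate blot to catch poorly expressed variants.
5. Calibrate with known benign and pathogenic missense variants, ideally at least eleven in total, as ClinGen guidance suggests for moderate evidence. Set normal, abnormal and indeterminate ranges before testing unknowns.
6. Report activity as a percentage of wild type, alongside expression. Note that a normal result doesn't exclude defects in splicing or CUL4B-specific functions, particularly for N-terminal variants.

If the rescue window is too small, move your IP to magnetic FLAG beads, using about 10 µL of slurry per well of a six-well plate, with multiplexed fluorescent blots. That saves effort immediately and can cover the next batch while you validate. NanoBRET is worth adding only if borderline DDB1 binding is your main source of uncertain calls.

An inactive variant with normal IPs may be poor at ubiquitin transfer or substrate recruitment. A CUL3 substitution can weaken recruitment, though whether CUL4B behaves similarly is uncertain. To check, pull down cereblon after brief MG132 and pomalidomide treatment, and compare IKZF1 recovered per cereblon with variant, wild type and empty vector.

Once the assay works, retest the variants you previously reported as normal, including conservative changes outside known interfaces, since those calls are the likeliest to change.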